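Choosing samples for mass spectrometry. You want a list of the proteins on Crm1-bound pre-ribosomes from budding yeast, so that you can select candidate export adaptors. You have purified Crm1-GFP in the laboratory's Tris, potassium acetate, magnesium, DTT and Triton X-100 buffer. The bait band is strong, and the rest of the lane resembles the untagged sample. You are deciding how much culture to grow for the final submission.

Check for cargo before scaling up. This buffer works for ordinary assembly factors, yet it can yield Crm1 with no detectable pre-ribosomes, from nucleolar 35S particles onward. More culture is unlikely to correct that.

Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. Lyse directly in it with 0.5% NP-40 Alternative, then dilute to 0.2% detergent. Bind to anti-GFP beads for two hours at 4°C and wash four times at 0.2%. GTP-locked Ran is unnecessary. Change the entire recipe, because replacing Triton alone may not be enough.

Run a pilot with RNase inhibitor, and look for 35S, 27S and 20S above the untagged sample. Unless the established pre-40S and pre-60S cargoes are present, a protein's absence from your list means nothing. Support for this remedy is limited and qualitative, so verify it by testing both formulations on one extract. Return to magnesium for gradients or structural work, as particles recovered in EDTA may not be intact.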